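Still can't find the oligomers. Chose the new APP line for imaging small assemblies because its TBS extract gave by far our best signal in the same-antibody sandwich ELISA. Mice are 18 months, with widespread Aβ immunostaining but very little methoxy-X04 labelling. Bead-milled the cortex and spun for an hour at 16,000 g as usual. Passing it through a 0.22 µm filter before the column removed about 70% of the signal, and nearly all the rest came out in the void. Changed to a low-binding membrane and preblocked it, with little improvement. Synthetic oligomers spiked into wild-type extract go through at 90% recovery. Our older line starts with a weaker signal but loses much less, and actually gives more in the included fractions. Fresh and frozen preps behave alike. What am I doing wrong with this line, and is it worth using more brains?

You're probably doing nothing wrong. My best bet is that this line's signal comes mostly from large pieces of diffuse plaque broken off by bead milling. Widespread immunostaining with little methoxy-X04 suggests loosely packed deposits, and their fragments can stay suspended at 16,000 g. A same-antibody sandwich detects anything with repeated epitopes, so your screen may have selected the line with the most fragile plaques.

The filter loss and void peak both fit that. Good spike recovery and the failed membrane change argue against simple adsorption, and your fresh preps rule out freezing. Less likely, small assemblies are riding on membrane fragments or vesicles.

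I wouldn't commit more brains until you've tried the following on existing extract, with the older line alongside.

- Spin unfiltered extract at 100,000 g for an hour, then assay the input, supernatant and resuspended pellet. If most of the signal pellets, it is large material. Run the supernatant on the column to see what small species remain.
- Treat another aliquot with 1% Triton before spinning, using detergent-matched standards. Signal moving into the included fractions would suggest a membrane carrier, although detergent can itself alter assemblies.
- Examine the pellet by immunogold negative-stain EM if you can. Labelled clumps of fibrils or amorphous material would support plaque debris.

If you have tissue already banked, split one piece between bead milling and soaking minced tissue in cold TBS for 30 minutes. A collapse in signal with soaking would implicate the milling. Should soaking give a useful included peak, the line is worth keeping with that prep.

Otherwise, go back to the older line, which already gives you more of what you want. Use gentle extraction, replace the filter with ultracentrifugation, and image fractions promptly, since concentrating them can change their size distribution. For future screens, rank lines by signal in the included fractions per milligram of tissue. The new line may still be useful for studying diffuse deposits.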